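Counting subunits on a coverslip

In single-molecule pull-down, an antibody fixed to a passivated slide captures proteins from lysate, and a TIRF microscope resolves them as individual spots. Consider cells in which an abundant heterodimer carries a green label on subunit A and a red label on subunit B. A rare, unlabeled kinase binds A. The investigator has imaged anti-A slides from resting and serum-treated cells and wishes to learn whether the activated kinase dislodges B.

The capture antibody determines which molecules are counted, however sensitive the microscope. On an anti-A slide, the relative loss of red partners is about f × d, where f is the share of dimers bound to kinase and d is the share of those losing B. With f at 0.01 and d at 0.5, only one dimer in two hundred changes, which is easily lost amid bleaching and counting noise.

Coat the slide with an antibody against total kinase instead. Raise the lysate concentration until green spots clearly outnumber those on a control IgG surface while remaining separate. For each condition, calculate the fraction of green spots that are also red, keeping illumination and time after washing identical. Measure captured kinase with a noncompeting labeled antibody to obtain A per kinase.

Reduced colocalization with constant A per kinase indicates a changed composition in the bound population. Fewer spots with unchanged colocalization indicate less binding. A preference for A that already lacks B could mimic remodeling. Support for this strategy comes mainly from limited blotting work, so test any effect with a kinase inhibitor.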